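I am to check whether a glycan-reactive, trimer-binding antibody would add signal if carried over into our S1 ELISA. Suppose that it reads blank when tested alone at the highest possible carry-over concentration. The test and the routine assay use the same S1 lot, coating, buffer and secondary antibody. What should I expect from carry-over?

I would be relying on a negative from a fragment. A large piece can miss binding that its own parts reveal, perhaps because of exposure or glycan differences. This antibody could well fail on S1 and bind the N-terminal domain. If I were mapping it, I would test every domain and confirm glycan knockouts in the trimer.

But my question concerns only this S1 preparation on these plates, which is exactly what the test measures. Strong binding to an isolated domain couldn't change the answer, because we never coat one. I expect no added signal. I will run the usual blank and positive control, and record that the antibody is undetectable in this assay.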